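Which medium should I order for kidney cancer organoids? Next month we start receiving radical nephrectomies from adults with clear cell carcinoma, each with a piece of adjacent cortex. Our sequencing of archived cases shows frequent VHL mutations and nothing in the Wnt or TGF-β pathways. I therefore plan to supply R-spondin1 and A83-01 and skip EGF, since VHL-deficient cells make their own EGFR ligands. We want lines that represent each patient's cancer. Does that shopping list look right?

Reverse those choices: keep EGF, and leave out R-spondin1 and A83-01. Despite their autocrine ligands, most adult renal carcinomas need added EGF to form organoids. They generally manage without the other two, both of which help normal kidney epithelium. Your digests will probably contain some of that epithelium, so your plan would handicap the cancer while feeding its competitor.

From the first plating, use Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These are conventional doses that may not be optimal. Noggin and FGF10 are unnecessary. Include 10 µM Y-27632 during dissociation and for seven days afterwards. Seed about 20,000 cells per 40 µL dome of over 75% Matrigel, and expect to split 1:2 to 1:3 every two to three weeks.

Do buy a little of the omitted factors, so that you can confirm the recipe:

1. Make a rich medium by adding R-spondin1, A83-01, noggin and FGF10, then make versions lacking one factor each.
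2. Seed equal cell numbers from several tumours and their adjacent cortex in all of them.
3. At two weeks, divide each organoid count by the same sample's count in rich medium.
4. Drop factors whose tumour ratio stays near one, particularly if the cortex ratio falls. Only the cortex can tell you that an omission is selective.
5. Inspect shape as well, since tumour organoids can turn cystic without SB202190.
6. Carry the combined omissions through several passages, in case one factor was covering for another.

The protection is inferred from cultures grown separately, and its strength in a mixture is unknown. Compare each line's histology, mutations and copy number with its parent tumour, and follow 3p loss and the VHL mutation over passages. A declining mutant allele fraction suggests that normal cells are taking over.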